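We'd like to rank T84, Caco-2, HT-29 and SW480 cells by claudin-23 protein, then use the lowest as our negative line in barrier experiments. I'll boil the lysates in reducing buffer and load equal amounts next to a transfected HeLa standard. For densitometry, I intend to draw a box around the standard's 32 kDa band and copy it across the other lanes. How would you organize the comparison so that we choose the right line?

Establish which band to measure in each line before ranking them. Your box could make T84 look negative, because its endogenous claudin-23 runs at about 130 kDa in boiled, reduced samples despite the 32 kDa band in transfected HeLa. The position isn't established for your other three lines, so don't simply move the box upward.

1. For each line, prepare a non-silencing control and two separate, independent claudin-23 knockdowns. Match confluence and differentiation, which affects expression.

2. Boil half of each lysate and warm half to 37 °C. Blot them together over about 15 to 250 kDa, and image the uncut membrane.

3. Accept bands that decrease with both shRNAs. If one is high only after boiling, suspect aggregation and omit boiling throughout. If none decreases, check transcript levels and knockdown by qPCR.

4. Run all four lines on one blot with the same preparation, and normalize the accepted bands to total protein.

Rank the lines on those values, noting each band's apparent mass. Choose your negative line from the whole-lane results together with its qPCR data.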